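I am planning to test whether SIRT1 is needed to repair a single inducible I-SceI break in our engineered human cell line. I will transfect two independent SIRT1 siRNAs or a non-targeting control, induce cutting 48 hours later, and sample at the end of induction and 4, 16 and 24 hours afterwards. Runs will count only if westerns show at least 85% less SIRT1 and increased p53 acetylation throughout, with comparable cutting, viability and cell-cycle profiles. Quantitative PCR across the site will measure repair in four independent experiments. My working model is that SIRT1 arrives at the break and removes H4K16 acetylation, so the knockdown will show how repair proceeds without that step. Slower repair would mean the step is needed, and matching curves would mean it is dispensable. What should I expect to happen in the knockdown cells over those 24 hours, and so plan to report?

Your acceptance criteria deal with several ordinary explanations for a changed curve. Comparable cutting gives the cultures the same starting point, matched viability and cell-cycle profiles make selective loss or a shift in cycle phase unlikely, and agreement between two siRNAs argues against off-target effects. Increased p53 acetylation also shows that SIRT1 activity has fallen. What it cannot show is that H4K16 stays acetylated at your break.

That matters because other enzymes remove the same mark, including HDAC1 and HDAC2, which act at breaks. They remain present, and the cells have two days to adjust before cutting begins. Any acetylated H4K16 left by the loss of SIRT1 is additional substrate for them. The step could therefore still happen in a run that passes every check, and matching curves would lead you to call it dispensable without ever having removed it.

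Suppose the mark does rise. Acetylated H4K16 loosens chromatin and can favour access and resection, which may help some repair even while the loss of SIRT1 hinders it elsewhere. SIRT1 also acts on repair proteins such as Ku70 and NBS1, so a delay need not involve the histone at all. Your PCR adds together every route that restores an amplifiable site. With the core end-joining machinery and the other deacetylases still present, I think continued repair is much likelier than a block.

All of this supposes that SIRT1 itself is gone from the break, and your criteria allow 15% of it to remain. That could be too little to keep p53 deacetylated throughout the nucleus and still be ample for one site that actively recruits it. You should therefore be prepared for SIRT1 to arrive anyway, perhaps late, for H4K16 acetylation to fall within the 24 hours, and for repair to look normal. I cannot tell from a western how much will arrive or when.

Add chromatin immunoprecipitation beside the cut for both SIRT1 and acetylated H4K16, before induction and at every sampling time, in knockdown and non-targeting cells. Use IgG to define background and total H4 to normalize the mark. A falling mark with SIRT1 present would suggest residual activity, whereas a falling mark without it would point towards the other deacetylases.

If SIRT1 still arrives and the curves match, report that repair was unchanged at the depletion achieved and that the requirement is unresolved. Slower repair would implicate SIRT1 without identifying its substrate. Call the step dispensable only if occupancy stays near background, the mark persists and repair keeps pace.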